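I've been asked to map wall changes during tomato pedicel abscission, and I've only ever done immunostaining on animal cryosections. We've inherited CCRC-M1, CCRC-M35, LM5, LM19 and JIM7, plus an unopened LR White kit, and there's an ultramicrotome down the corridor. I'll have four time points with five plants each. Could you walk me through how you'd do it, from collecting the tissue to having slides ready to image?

Cut 2 to 3 mm pieces spanning the joint, halve them lengthwise, and vacuum infiltrate with 4% formaldehyde and 0.5% glutaraldehyde in phosphate buffer. Fix overnight at 4°C, skipping osmium.

Rinse, dehydrate through ethanol, and infiltrate with increasing LR White over four days, checking first whether yours needs catalyst. Cure at 55°C for 24 to 48 hours in full, capped gelatin capsules, since oxygen prevents setting. Dry 1 µm longitudinal sections onto coated slides, and find the zone with toluidine blue. Practise on spares, as late joints break easily.

Block in 3% BSA/PBS for 30 minutes, then apply primaries (1:10, two hours) and fluorescent secondaries (1:200, one hour), washing after each. Use anti-mouse for the CCRCs and anti-rat for LM5, LM19 and JIM7. Ordinary PBS is fine throughout, but the 500 mM NaCl buffer in many CCRC protocols may weaken LM and JIM labeling. Counterstain with Calcofluor and mount in antifade. Label all time points together, with no-primary controls.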